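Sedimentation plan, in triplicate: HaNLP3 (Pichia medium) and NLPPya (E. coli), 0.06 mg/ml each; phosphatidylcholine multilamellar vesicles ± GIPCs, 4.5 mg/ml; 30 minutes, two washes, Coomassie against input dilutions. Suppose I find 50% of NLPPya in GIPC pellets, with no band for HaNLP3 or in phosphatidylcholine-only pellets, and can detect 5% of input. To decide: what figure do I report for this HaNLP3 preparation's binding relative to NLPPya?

HaNLP3 secreted by Pichia may carry sugar chains that NLPPya from E. coli lacks, and these could obstruct GIPC binding. That would matter for a claim about the intrinsic ability of the HaNLP3 polypeptide. The figure wanted here describes this preparation, however, and any glycans are part of it. They could explain weak binding without making the measurement wrong. Any effect on staining or band sharpness is already reflected in the HaNLP3 input dilutions.

The missing band means that less than 5% of input HaNLP3 was recovered, against 50% of NLPPya. Dividing 5 by 50 gives an upper limit of 0.1. The empty phosphatidylcholine-only pellets indicate that NLPPya recovery depends on GIPCs, with no detectable background to subtract.

Report the binding of this HaNLP3 preparation as undetectable, at less than 10% of NLPPya binding, with 0.06 mg/ml protein and 4.5 mg/ml vesicles after two washes. This is an upper bound on retained protein, so do not enter it as zero or as an affinity ratio.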